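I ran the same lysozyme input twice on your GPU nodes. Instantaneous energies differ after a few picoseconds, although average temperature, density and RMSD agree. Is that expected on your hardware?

Yes, that is expected on GPUs generally, and nothing you describe suggests a fault. Molecular dynamics is chaotic, so a difference in the last digit of one force grows into visibly different energies within picoseconds. Matching average temperature, density and RMSD is what two healthy runs should show.

The initial difference usually comes from one of two places, and the logs will tell you which:

1. The arithmetic ran in a different order. Parallel force sums round differently from run to run, and automatic performance tuning can add to that. The energies then match at first and gradually separate, which fits your description.

2. The random seeds differed. Settings such as ig=-1 in Amber, or gen-seed and ld-seed of -1 in GROMACS, choose new seeds from identical input. The energies then differ within the first few steps.

For ordinary production, carry on as you are. I'd run three to five replicas with different, recorded seeds and estimate uncertainty from the spread of their averages. Only persistent differences beyond that uncertainty would need investigating.

If you need an exact repeat for debugging, fix the seeds and use the same executable and GPU model. Amber's pmemd.cuda is normally deterministic on a single GPU under those conditions, whereas GROMACS generally needs a CPU run with -reprod and the same thread count.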